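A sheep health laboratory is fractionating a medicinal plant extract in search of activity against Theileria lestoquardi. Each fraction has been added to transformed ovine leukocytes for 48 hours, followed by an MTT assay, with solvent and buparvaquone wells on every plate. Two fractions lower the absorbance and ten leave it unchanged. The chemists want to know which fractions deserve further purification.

Absorbance roughly follows leukocyte number, N. Antiparasitic activity concerns parasite nuclei per leukocyte, P. Inferring P from absorbance requires that they fall together. Yet toxicity can lower N alone, and Theileria-transformed cells can maintain growth for days despite a buparvaquone-sized fall in P. How often extracts do this is unknown, so P needs its own measurement.

For all twelve fractions and the controls, stain with DAPI and a parasite marker, scoring at least 50 cells each in three experiments. Pursue fractions whose reduction, 1 − P(treated)/P(solvent), exceeds control variation, even when absorbance is unchanged.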